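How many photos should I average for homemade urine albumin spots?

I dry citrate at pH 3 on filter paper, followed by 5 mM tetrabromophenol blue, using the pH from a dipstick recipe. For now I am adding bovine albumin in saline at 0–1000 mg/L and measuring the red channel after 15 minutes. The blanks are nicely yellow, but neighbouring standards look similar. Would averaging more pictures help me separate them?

Try pH 4 first. On paper, dipstick acidity can make the slope two to three times shallower, however good the blank looks. Keep drying the reagents separately, use 100–250 mM citrate, and run triplicate calibrations together at pH 3, 4 and 5. Choose by slope, linear range and detection limit. Then vary buffer strength, since excess can flatten the response. Urine can override the buffer and read high, so it may need 500 mM, or pH 3 after all. Evidence for these settings is limited, so confirm with spiked urine.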